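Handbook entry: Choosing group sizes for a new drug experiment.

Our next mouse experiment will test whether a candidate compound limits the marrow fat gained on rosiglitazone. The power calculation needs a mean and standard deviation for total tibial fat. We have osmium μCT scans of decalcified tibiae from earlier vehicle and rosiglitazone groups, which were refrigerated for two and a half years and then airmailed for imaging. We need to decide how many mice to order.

1. Score cross-sections blind for proximal wall rupture with marrow loss, because this handling history is a suspected, unproven risk.
2. Include bones with good distal staining in that inspection, because distal fat survives proximal leakage.
3. Compare ruptured and intact bones regionally within sex and treatment, because leakage should lower only proximal and total values.
4. Take the mean and standard deviation from intact bones, because lost marrow can distort both and hence your order.
5. If a group lacks intact bones, seek other planning data, because its mean is only a lower bound.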